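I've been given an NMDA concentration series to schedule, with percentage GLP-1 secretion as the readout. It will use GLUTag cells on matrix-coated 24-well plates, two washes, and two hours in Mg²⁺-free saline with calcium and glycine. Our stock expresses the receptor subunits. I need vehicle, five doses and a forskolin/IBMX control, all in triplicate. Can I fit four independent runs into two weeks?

The obvious worry is that the cells lack the receptor, but our stock expresses its subunits.

I also notice that I'm moving an adherent layer into a different liquid and relying on it to stay. If adhesion depends on something left out, cells go missing from the measurement. Established primary crypts can lift rapidly without Mg²⁺, probably because integrins require it, which cuts the signal or inflates percentage release. That would spoil any schedule. But it takes a culture sensitive to the omission, and mine is GLUTag, which keeps normal viability and basal secretion without Mg²⁺.

I'll therefore use the buffer as written. Seven conditions in triplicate take 21 wells, so each run fits on one plate. I'll seed two plates a week from separate passages, vary the well positions, average the triplicates, and analyse the four runs as my replicates.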